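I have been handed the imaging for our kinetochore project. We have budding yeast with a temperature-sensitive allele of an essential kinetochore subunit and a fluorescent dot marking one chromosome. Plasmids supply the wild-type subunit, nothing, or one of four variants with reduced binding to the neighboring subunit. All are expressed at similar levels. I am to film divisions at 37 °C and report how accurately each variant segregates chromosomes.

The usual approach is to count segregation errors after the shift and blame them on the variant, but that assumes heating removes the chromosomal protein. It may still be sitting on its neighbor. Wild type would compete well against it, while my weak binders would lose and look worse than they are. Neither matched expression nor the empty vector excludes this, so I could not even claim an intrinsic defect at 37 °C.

I also need to find out whether this subunit assembles with itself. If it does, mixed assemblies might prop up a variant that cannot work alone, so the clean movies need checking too.

Here is my plan.

1. I will put the chromosomal gene under a doxycycline-repressible promoter and introduce exactly the same plasmids. Everything else depends on having this host.
2. I will choose the filming window from a blot showing that the resident protein has gone, using a tag to distinguish it from the plasmid product.
3. If we have a partly defective variant that binds normally, I will add it. It should score similarly in both hosts.
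4. I will film depleted cells at both 25 °C and 37 °C, since a variant could itself be heat sensitive. I need actual error counts here, because the original imaging assay carries the same bias as growth.
5. I will compare hosts at 37 °C. If only weak binders recover, I will re-express the temperature-sensitive protein and see whether their errors return. Defects present after depletion belong to the variants.

Labs have had mixed results with this, and competition would not arise if our protein is degraded or lets go when heated. The comparison will tell me what holds here. Meanwhile, I will describe any failure as poor rescue in the temperature-sensitive background, possibly through competition.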